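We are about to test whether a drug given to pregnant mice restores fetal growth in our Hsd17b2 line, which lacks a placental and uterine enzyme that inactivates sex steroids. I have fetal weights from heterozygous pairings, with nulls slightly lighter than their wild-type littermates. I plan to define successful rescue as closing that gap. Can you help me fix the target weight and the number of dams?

Establish normal weight first. Altered steroid exposure could stunt your wild-type littermates too, so closing that gap might leave everyone small, while a drug helping everyone would look useless.

Breed matched colony wild types together alongside new intercrosses, and compare the two wild-type groups at your endpoint age. If they agree within a tight confidence interval, keep your target. Otherwise, check mating times and litter sizes, and aim for the weight from wild-type parents. Calculate dam numbers from that deficit and between-litter variance, and give both crosses drug and vehicle arms.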